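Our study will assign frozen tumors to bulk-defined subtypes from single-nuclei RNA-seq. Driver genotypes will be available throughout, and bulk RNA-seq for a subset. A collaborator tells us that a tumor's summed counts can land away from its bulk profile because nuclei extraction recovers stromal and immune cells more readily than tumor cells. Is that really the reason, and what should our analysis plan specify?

**Rationale.** Preferential recovery is a possible explanation, but it is not settled. In pheochromocytoma and paraganglioma, all-nuclei sums generally cluster with matched bulk. Normal nuclei sometimes pull them away, and neoplastic-only sums then restore agreement. Laboratories' results are mixed and the benefit isn't established in other tumors, so we will evaluate both sums in our cohort.

**Procedure.**

1. We will identify neoplastic nuclei by markers and confirm them by inferred copy number.
2. We will sum each tumor's counts twice, over all nuclei and over neoplastic nuclei, and quantile-normalize both sets to the reference's target distribution.
3. We will fit each reference gene against batch and driver genotype. Samples of unknown genotype, and any cluster with adrenal cortex admixture, will receive zero weight.
4. Separately in each new set, we will subtract a per-gene offset equal to mean(expression − reference coefficient for that sample's genotype).
5. We will retain reference genes with no missing values and a coefficient of variation more than 3 median absolute deviations above the median. Genes absent from a new profile will take the mean of its 15 nearest bulk samples by cosine distance.
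6. We will mean-center and project with uwot's umap_transform into a fixed reference embedding built with n_neighbors = 15, min_dist = 0.1, n_epochs = 1000, metric = "cosine" and nn_method = "annoy". Neighboring bulk samples will supply provisional subtypes.

**Decision rule.** The choice of profile will rest on the paired tumors, whatever the cause of any mismatch. We will compare each set with matched bulk by subtype call and correlation. If one performs better across tumors, we will use it, and if they perform equally, we will use either. For unpaired tumors, we will accept calls common to both sets. Where the calls differ, we will examine the normal cells and subtype markers and record the assignment as uncertain.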